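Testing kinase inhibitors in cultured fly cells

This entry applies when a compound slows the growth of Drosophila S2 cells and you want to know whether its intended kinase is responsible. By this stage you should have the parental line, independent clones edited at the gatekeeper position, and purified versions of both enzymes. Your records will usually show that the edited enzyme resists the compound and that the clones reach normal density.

1. Measure phosphorylation of a separate substrate without inhibitor, normalized to enzyme amount, and use the resistant allele closest to wild type. Growth and autophosphorylation can both hide a halving of activity. Cells may then depend on a backup kinase, whose inhibition can erase or reverse resistance.

2. Test your compound against paralogs and coexpressed pathway kinases. Begin with those having small gatekeepers, which often admit the same inhibitors.

3. Plate full curves of your compound, a selective backup inhibitor, and a backup-sparing target inhibitor that the mutant resists. These separate backup dependence from target resistance. Include an unrelated drug to reveal general sensitivity.

4. Calculate R = EC50(mutant)/EC50(parent), with confidence intervals from independent log ratios. Shifts may be small, so aim to resolve 1.5-fold.

5. Read the compounds together. Specific resistance supports on-target action. Hypersensitivity confined to your compound and the backup inhibitor suggests compensation but leaves the target unproven. With a weak allele, R near one is inconclusive because effects may cancel.

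6. Check whether restoring full activity removes any hypersensitivity, because evidence for this mechanism is sparse. Unchanged backup transcript levels do not exclude it.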